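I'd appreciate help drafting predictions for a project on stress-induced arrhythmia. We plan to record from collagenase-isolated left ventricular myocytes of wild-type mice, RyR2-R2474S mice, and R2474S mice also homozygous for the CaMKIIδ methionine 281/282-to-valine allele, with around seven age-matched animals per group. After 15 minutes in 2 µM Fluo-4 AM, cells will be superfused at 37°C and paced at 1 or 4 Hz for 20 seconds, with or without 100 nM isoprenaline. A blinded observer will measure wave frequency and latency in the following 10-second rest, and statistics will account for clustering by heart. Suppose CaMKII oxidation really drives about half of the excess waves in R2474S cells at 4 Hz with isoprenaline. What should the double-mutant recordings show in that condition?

Double-mutant cells should show a wave frequency roughly midway between R2474S and wild type. For illustration, if wild-type cells average one wave per rest period and R2474S cells five, expect about three. Latency to the first wave should lengthen relative to R2474S, though not necessarily to the midpoint, and more cells should remain wave-free.

Rapid pacing with isoprenaline loads the sarcoplasmic reticulum and activates CaMKII. Preventing oxidation removes one source of sustained kinase activity, but the sensitised ryanodine receptor, PKA signalling and ordinary CaMKII activation remain, so rescue is partial.

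Could the valines themselves promote waves and conceal the benefit? They would need to raise kinase activity or calcium load enough to replace half the excess waves. These are conservative substitutions that leave calcium/calmodulin activation and Thr287 autophosphorylation available, and there is no good reason to expect such a gain of function.

Your draft can therefore predict fewer, later waves, with about half of the excess over wild type remaining.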